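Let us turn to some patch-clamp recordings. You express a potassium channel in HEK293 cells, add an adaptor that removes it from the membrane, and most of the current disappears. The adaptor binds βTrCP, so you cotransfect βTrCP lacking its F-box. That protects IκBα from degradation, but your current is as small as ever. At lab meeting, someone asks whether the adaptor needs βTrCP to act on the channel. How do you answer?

Knock out βTrCP1 and βTrCP2 together, then put each back on its own. You need this because the truncated protein can miss a real dependence at every dose you try. Protecting IκBα validates it only for IκBα. It might block proteasomal destruction while still allowing delivery to lysosomes, although the cause is unsettled. The evidence is narrow, too, so let your own cells decide.

Sequence every allele first. Then, in each line, divide current density without the adaptor by current density with it. If βTrCP is required, that number sinks toward one in the knockout and climbs when the right paralog returns. Why remove both? They overlap in function. Why restore them separately? An adaptor can favor one, as HIV-1 Vpu favors βTrCP2 for degrading CD4 and tetherin.

Finally, record with an adaptor mutant that cannot bind βTrCP. It should match wild type in the knockout and differ again after add-back. If they still differ in the knockout, ask whether your mutation also cost the adaptor another binding partner.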